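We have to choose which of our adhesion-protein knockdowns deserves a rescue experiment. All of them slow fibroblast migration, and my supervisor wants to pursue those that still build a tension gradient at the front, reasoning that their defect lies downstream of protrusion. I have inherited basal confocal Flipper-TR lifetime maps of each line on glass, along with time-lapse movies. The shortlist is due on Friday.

My shortlist depends on what counts as a surviving gradient. Even actin-arrested cells keep a high-lifetime border 1–2 µm wide, apparently because unattached membrane there reads roughly 0.25 ns higher. Scoring edge against centre could therefore pass every knockdown.

Instead, I'll find where the pooled rear profile flattens, probably 2–3 µm in, and fit each front's lifetime against distance from there to about 10 µm, using one window throughout. A line qualifies if that long decline persists while its rear stays flat. The window isn't validated, so I'll recheck the shortlist with the cutoff 1 µm deeper.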